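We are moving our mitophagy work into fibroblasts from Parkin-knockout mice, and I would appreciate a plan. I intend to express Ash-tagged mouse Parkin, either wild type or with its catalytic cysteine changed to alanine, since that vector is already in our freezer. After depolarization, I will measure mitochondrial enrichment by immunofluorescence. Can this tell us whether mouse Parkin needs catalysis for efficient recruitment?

Make HA-only versions of both proteins first. In Parkin-free HeLa cells given valinomycin for 3 hours, Ash or GST lets catalytically dead C431A accumulate on mitochondria, whereas HA and EGFP expose its poor recruitment. The fusion bypasses the feedback in which Parkin's ubiquitin, once phosphorylated by PINK1, attracts more Parkin. That is established in HeLa cells, and your mouse system may behave likewise, so a well-recruited Ash mutant would not show that catalysis is dispensable.

Start with 10 μM valinomycin for 3 hours and matched DMSO controls. Compare HA mutant with HA wild type at similar expression.

If you hope to retain Ash, include both Ash constructs in that experiment. Should the Ash mutant be recruited clearly better than the HA mutant, drop the tag for this question. Should both mutants be recruited poorly and both wild types well, you can keep it. If either wild type fails, or the HA mutant equals wild type, troubleshoot before interpreting anything. Otherwise, judge catalytic dependence from the HA pair.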